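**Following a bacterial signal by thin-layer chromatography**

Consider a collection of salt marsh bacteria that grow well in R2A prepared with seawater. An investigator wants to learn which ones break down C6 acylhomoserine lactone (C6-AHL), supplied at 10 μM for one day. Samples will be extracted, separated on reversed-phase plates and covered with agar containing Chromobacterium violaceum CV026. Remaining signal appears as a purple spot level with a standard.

The customary approach is to add AHL directly to the culture and interpret a missing spot as degradation. However, seawater-based R2A and casamino acids media can abolish the CV026 response even when sterile, making every isolate appear active. The mechanism is uncertain. Chromatography might separate out a substance that interferes with the biosensor, but it cannot be relied on to recover signal whose lactone ring has opened under alkaline conditions. Nor is buffering the medium an assured cure.

The remedy is to grow the cells in their medium and expose them to AHL in phosphate-buffered saline (PBS). First establish that AHL in cell-free PBS yields a strong spot after the entire procedure. If sterile growth medium passes the same test, the transfer can be omitted.

Grow each isolate until turbid, centrifuge 0.5 mL at 7,000 × g for 5 minutes, and draw off all the liquid. Wash the pellet once and suspend it in 0.5 mL PBS with 10 μM C6-AHL. Shake at about 150 rpm and 30°C for up to 24 hours, treating cell-free PBS with and without AHL identically. Check that the pH finishes below 7.5.

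Remove the cells and extract equal volumes of supernatant with ethyl acetate. Concentrate and spot the extracts, develop the plate and dry it thoroughly. Overlay it with soft agar seeded with CV026 and keep it humid at 30°C for 24 hours. A faint or missing spot counts only when the incubated AHL control is distinctly purple.

Repeat positives with cells killed at 100°C for 15 minutes, where continued loss points to adsorption or heat-stable activity. Verify depletion by liquid chromatography with mass spectrometry, expressing percent loss as 100 × (1 − sample signal / incubated control signal). Negative isolates may still have activity, since secreted enzymes leave with the medium and PBS can stress salt-dependent cells.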